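An assay loses true positives when its signal depends on something beyond the event being sought. One NMR method maps where a sugar touches a protein, but needs sharp spectral lines. A key contact can vanish because its line broadens, probably through exchange between bound and free states.

Likewise, a fly recombination reporter placed inside a native gene has to be expressed before it can glow. It can stay dark despite receiving its activator and recombinase, possibly because the cell silences that gene. In both cases, a blank leaves the original question open.

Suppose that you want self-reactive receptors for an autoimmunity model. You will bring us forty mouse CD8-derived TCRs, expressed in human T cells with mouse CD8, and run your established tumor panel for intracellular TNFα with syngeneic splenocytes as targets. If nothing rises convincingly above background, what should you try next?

Before cloning more receptors, consider that your panel asks for cytokine synthesis on top of recognition, and any added demand can hide real activity. TNFα is your sharp line or glowing reporter, although the mechanism differs. Normal cells probably display too little antigen to elicit much of it, so you could discard the very TCRs you want.

We recommend retesting the same receptors for CD107a. This degranulation marker can be clearly positive on splenocytes when TNFα is marginal, even for TCRs that make TNFα well against tumor. Include cultured and fresh splenocytes, with irrelevant TCRs as controls. Supply the antibody from the outset, add brefeldin A and monensin an hour later, and finish at five hours. Keep receptors positive by CD107a alone, and confirm weak ones by blocking MHC class I.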